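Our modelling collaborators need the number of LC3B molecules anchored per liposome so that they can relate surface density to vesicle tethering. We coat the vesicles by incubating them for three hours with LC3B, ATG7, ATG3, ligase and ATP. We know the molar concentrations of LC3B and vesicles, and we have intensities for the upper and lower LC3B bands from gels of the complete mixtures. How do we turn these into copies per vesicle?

These gels contain complete mixtures, so they include soluble AMPylated LC3B, which ATG7 makes before any lipid is attached and which can migrate with LC3B-II.

Call the unmodified amount U, the AMPylated amount A and the lipidated amount L, with total T = U + A + L. The lower band reports (A + L)/T. You need L/T, so your copy number would be inflated by a factor of 1 + A/L. That factor has no established general value. Omitting ATP eliminates both A and L and cannot determine it.

Only L is anchored to membranes, which provides the missing measurement. Spin fresh, detergent-free reactions at about 180,000 × g for 30 minutes, remove the supernatant completely, and quantify equal proportions of both fractions within the stain's linear range. The lower pellet band gives L, the lower supernatant band gives A, and all bands together give T. Therefore:

Mean copies per vesicle = (L/T) × [total LC3B]/[vesicles].

Without ATG3, L is zero while A still forms, so that control establishes pellet background. The derivation also assumes efficient sedimentation, which a fluorescent lipid tracer can verify.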